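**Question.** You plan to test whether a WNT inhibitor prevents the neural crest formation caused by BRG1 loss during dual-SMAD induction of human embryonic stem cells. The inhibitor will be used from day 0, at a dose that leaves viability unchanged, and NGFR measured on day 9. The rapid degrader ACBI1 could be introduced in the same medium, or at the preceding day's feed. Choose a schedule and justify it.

**Model answer.** Inhibitor toxicity could mimic suppression, but the chosen dose spares viability. The real difference is whether a regulator is removed before a fate signal or alongside it. With simultaneous addition, remaining protein or slowly changing chromatin can carry cells through an early decision as though untreated.

This is probably why ACBI1 begun at induction leaves NGFR at control levels. The WNT inhibitor would have no crest response to prevent, and low NGFR in doubly treated wells might be misread as rescue.

The second schedule is correct, because speed of degradation does not remove the need for pretreatment. Give 0.5 µM ACBI1 or DMSO in pluripotency medium for 24 hours, and verify BRG1 loss with OCT4 and NANOG preserved. Induce each group with and without inhibitor, renewing compounds daily. Interpret suppression only if ACBI1 alone yields NGFR-positive, SOX2/PAX6 double-negative cells. To relate any suppression to BRG1's sensitive window, shift the ACBI1 start and washout in separate arms across days 0 to 3.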